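A gas autoradiography detector is meant to locate radioactive grains in a resin slice by the hotspots they produce. Dust and air pockets also make hotspots, probably through electrical discharge, so each spot's steadiness over time must be examined.

Biofilm software measures dark patches in bacterial cultures. After viruses burst some cells, clumps lacking biofilm matrix get counted too. A size filter can remove them, provided that their sizes differ from those of real biofilms. In both methods, unrelated objects leave similar marks.

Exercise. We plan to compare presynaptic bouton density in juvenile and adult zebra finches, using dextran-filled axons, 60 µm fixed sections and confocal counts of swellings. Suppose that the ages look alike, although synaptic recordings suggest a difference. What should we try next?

Solution. The count accepts objects on appearance, which admits anything similarly shaped. Swellings without synapses are our air pockets and clumps, and an excess at one age could conceal a real difference.

The biofilm remedy may not transfer: on mouse corticocortical axons, larger swellings are more often synaptic, but no size guarantees it. Synapses can also sit between swellings and be missed. Findings vary among laboratories, so in finches both errors are suspicions to test.

Rather than borrowing a correction, re-examine imaged axons from each age by volume electron microscopy. Score swellings to obtain the synaptic fraction, p, and search the shafts to obtain the fraction of presynaptic sites detected optically, s. Compare ages using raw density × p/s, carrying both uncertainties.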